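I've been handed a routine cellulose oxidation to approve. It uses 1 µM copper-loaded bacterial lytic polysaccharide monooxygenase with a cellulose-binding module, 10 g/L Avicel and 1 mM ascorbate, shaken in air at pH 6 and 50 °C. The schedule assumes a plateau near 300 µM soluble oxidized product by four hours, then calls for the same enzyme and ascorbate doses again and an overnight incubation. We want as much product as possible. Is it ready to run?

The top-up adds more of whatever drives the process, and nothing milder is run beside it. That assumes more can't hurt, yet output often passes through a maximum and declines. I remember that dried root in a magnetic freezer mill can come out coarser at top speed than at a middling one, possibly because the impactor can't finish its stroke.

My speed dial is the ascorbate. At about one molecule per cleavage, 300 µM product explains just 30% of the first dose. Side reactions and oxidized sites on the solid take some more, but I can't assume it's gone. If the second dose overshoots, I'll lose product and mistake the result for the best we can do.

In this system the enzyme can fail first, leaving enough reductant and cellulose for fresh enzyme alone to restart production, even after four warm, aerated hours. Extra ascorbate can lower that yield, probably through peroxide that damages the newcomer. So the plan needs changing. I'll confirm the plateau at two and four hours, then split a pilot into 1 µM enzyme alone, 1 mM ascorbate alone, both, and no addition. After 20 hours I'll compare dilution-corrected gains. Ascorbate stays in the top-up only if it improves on enzyme alone.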